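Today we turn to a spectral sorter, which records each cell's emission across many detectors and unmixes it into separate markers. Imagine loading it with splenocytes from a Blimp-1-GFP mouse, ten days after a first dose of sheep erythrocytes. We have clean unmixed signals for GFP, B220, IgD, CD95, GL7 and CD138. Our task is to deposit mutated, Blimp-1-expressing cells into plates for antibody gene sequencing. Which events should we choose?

You may be tempted to draw the textbook GL7-high gate and take whatever is green. But germinal center cells seem to turn GL7 down as they turn Blimp-1 up, and better optics cannot detect a marker that has gone. You would favor the earliest stages.

So select B220-positive, IgD-low, CD95-positive events and display GL7 against GFP. Wild-type germinal center cells, unmixed identically, show you where green begins. Split the positive range into dim and bright, remembering that CD138 appears mainly on bright cells.

Where GL7 is present, take both levels. Where it is low or absent, take only the bright cells, because they carry germinal center levels of mutation. Their dim GL7-negative neighbors are largely germline and probably extrafollicular. Leave out conventional B220-intermediate, CD138-positive plasma cells too, since few are mutated this early.

The supporting evidence is limited, particularly for the dim cells, and origin is inferred from mutations. Sequence a handful from every region, including those you reject, and compare them with follicular B cells to judge background error.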